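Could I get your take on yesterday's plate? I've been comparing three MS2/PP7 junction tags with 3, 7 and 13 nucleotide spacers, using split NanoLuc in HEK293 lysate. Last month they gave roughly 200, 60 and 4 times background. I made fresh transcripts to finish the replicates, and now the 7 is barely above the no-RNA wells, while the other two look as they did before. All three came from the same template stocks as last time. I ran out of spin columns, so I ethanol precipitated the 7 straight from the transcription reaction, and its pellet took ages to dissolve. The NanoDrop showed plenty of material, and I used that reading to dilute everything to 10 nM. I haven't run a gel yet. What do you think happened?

Your 7 is probably well below 10 nM. Ethanol brings down unincorporated NTPs, which the NanoDrop counts as RNA. The stubborn pellet also suggests overdrying or coprecipitated magnesium pyrophosphate, which can leave transcript undissolved. Degradation or failed transcription is less likely.

Run a nominal 200 ng of each on a denaturing gel. A faint, sharp 7 band means too little transcript, while a smear means degradation and a remake. A Qubit RNA assay will give you a concentration that ignores free NTPs.

For the replicates, DNase treat and column purify all three alike, adding EDTA first to clear any pyrophosphate. Gel purification works if you're still out of columns. If the bands match, refold the 7 and retest it beside last month's, if any remains.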